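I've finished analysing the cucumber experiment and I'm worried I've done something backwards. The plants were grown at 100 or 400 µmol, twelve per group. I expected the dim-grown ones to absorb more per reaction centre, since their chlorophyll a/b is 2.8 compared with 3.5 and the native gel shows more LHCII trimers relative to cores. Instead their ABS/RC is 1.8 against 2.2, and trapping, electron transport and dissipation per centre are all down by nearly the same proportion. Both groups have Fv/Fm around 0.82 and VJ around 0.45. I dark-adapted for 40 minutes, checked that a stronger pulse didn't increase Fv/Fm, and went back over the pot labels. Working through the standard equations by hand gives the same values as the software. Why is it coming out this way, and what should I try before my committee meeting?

I doubt you've done anything backwards. ABS/RC is calculated as (M0/VJ)/(Fv/Fm), so with VJ and Fv/Fm unchanged, all four fluxes reflect one observation: the initial slope, M0, is about 18% lower in the dim-grown plants. I'd trust your pigments and gel, and consider these causes:

1. PSII connectivity is my best bet. The equations assume independent centres, but closed centres can pass excitation to open neighbours, lowering M0. Greater connectivity in dim-grown plants could reverse your ranking.
2. Denser pigment packing can reduce the light reaching the centres you sample. Measure chlorophyll per area and leaf thickness, and compare transients from both surfaces.
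3. The pulse may have differed between groups. ABS/RC rises with intensity even when Fv/Fm has plateaued, so check the saved settings.

Normalise your curves from O to J and look for an early lag in the dim-grown plants. A bump near 300 µs in the bright-grown plants would instead suggest donor-side stress. Then calculate each trace's curvature, C, from fluorescence at 50, 100 and 300 µs and 2 ms (FJ), using F50 as the origin throughout:

W = (F100 − F50)/(FJ − F50)

WE = 1 − [(FJ − F300)/(FJ − F50)]^(1/5)

C = (WE − W)/[VJ × W × (1 − WE)]

C is sensitive to noise, so inspect negative or extreme values. Multiply each trace's fluxes by its own 1 + C and retest. If C is similar between groups, look to the other causes.

Attributing curvature to connectivity is debated, so cross-check by comparing induction in dilute thylakoids at equal chlorophyll with about 20 µM DCMU, using the normalised area above each curve. This largely removes leaf optics, and larger antennae should close centres faster.

Tell the committee that the biochemistry supports a larger antenna, and present corrected and uncorrected fluxes as model estimates.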